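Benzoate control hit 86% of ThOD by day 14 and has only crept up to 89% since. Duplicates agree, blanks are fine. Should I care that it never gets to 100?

No, that's a healthy control. The bacteria oxidise most of the benzoate for energy and build the rest into new cells, whereas ThOD assumes that every bit is oxidised. A plateau below 100% is therefore expected even when all the benzoate has gone, and the creep from 86 to 89% is consistent with some of that biomass slowly being respired.

The OECD 301 requirement for the reference is 60% of ThOD by day 14, which you've cleared comfortably. With agreeing duplicates and good blanks, there's nothing to fix or repeat. Carry on to day 28 and report the values as measured, without scaling your test substance results to the benzoate plateau.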